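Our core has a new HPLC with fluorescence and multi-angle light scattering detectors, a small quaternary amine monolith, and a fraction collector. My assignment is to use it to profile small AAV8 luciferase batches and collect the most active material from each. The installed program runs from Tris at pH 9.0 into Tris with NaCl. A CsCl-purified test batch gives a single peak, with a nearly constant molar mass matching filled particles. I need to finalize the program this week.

The mobile phases contain no magnesium. Without it, AAV8 capsids that have externalized their VP1 N-terminus largely coelute with ordinary full capsids. They hold the same DNA and weigh essentially the same, so neither CsCl nor the mass readout distinguishes them. Better detectors leave that overlap intact, and shaving the tail would remove only part of it. I need to change the selectivity.

My main edit is therefore 10 mM MgCl₂ in both bottles. I will not substitute the familiar 2 mM, which has not been established for this serotype. Bottle A will otherwise hold 20 mM Tris-HCl at pH 9.0, 1% sucrose, and 0.001% poloxamer 188. Bottle B will match it, with 1 M NaCl added.

Samples get diluted in A made without magnesium, so conductivity stays low enough for binding. The program will equilibrate and wash in complete A, ramp linearly to roughly 25% B, and finish with a strip. Any empties should appear first, then the principal full peak, then the particles whose exposed, negatively charged VP1 region holds them longer. Because this column is new to me, I will compare short runs at 2, 5, and 10 mM magnesium before locking the settings.

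I will set collection windows by peak position and send the late material to its own vial. It may include both filled and empty shells, which makes an absorbance ratio a poor trigger. Fractions must be neutralized as they come off, since days in the collector at pH 9 would make normal particles run late too.

For validation, each reinjected fraction should reproduce its elution conductivity. A native dot blot for the VP1-unique region should favor the late fraction, with vector held at 60°C for 15 minutes as my positive control. I expect deamidation to differ only slightly.

Finally, I will measure luciferase over a genome-matched dilution series. The potency penalty has only marginal support in one cell line, and I anticipate a pool improvement of around a fifth at best.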